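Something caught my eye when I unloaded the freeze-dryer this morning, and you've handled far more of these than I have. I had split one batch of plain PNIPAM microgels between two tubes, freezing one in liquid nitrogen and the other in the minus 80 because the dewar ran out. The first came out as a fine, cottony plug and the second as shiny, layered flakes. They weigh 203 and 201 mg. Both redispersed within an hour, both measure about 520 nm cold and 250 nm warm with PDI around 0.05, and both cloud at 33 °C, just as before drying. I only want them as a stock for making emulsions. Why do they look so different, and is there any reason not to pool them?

They look different because they froze at different rates, and there's no reason not to pool them.

A freeze-dried solid is essentially a cast of the spaces between the ice crystals. Liquid nitrogen produces a great many tiny crystals, which leave a fine, porous network that scatters light and looks like cotton wool. In the minus 80, fewer crystals grow much larger and push the microgels into sheets between them. Once the ice sublimes, those sheets remain as flakes, with faces smooth enough to shine.

That packing disappears when the particles go back into water. Lasting aggregation would have shown up as stubborn lumps, a larger diameter or a higher PDI, and your sizes, PDI and cloud point are all unchanged. The masses agree to 1% as well, so you have about 400 mg of equivalent material, and you can use whichever freezing method is convenient next time.

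How you combine them depends on how soon you'll use them:

- For use over the next few weeks, make a single stock. Both lots in about 40 mL of pure water give 1 wt%, which is handy for diluting into emulsions. Roll or stir it gently overnight at room temperature, then keep it in the fridge.
- For occasional use over months, keep the solids together in a tightly capped vial over desiccant, since dry PNIPAM picks up moisture and that throws off your weighing.

The cottony plug may be prone to static, so if you're making the liquid stock, add water directly to each tube and rinse both into one bottle. That saves chasing fluff around the balance.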